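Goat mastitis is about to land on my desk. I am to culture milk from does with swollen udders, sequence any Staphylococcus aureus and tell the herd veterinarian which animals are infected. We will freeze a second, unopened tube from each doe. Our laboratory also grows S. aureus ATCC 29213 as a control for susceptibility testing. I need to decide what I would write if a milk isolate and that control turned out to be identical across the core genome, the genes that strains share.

A quick verdict of "bench contaminant" could leave an infected goat untreated. In the Salmonella Typhimurium lineage containing the control ATCC 14028, livestock, patient and environmental isolates with no known laboratory connection often have the same core genome as laboratory stocks. That hasn't been established for S. aureus controls, but if it holds for ours, I would be discarding real mastitis. Contamination is possible too, so I need evidence beyond the match.

First I'll ask each laboratory that touched the milk whether it keeps ATCC 29213 and had it out at the same time. I'll ask the farm about feed, other animals and any contact with laboratories or biological waste.

Next I'll clear contaminating DNA from the assembly and compare genes of 300 base pairs or more with the reference. In that Salmonella lineage, engineered transposons indicate a laboratory source, while newly gained natural plasmids or prophages favour time outside, though stocks occasionally gain them too. Most of those genomes show neither, so I won't read anything into an empty result here.

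The step I can't skip is sending the unopened tube to a laboratory that doesn't keep the strain. Sequencing my own isolate again would only repeat any contamination that came before it.

If they grow it and sequencing confirms its identity, I'll accept that it was in the milk and follow up every exposure, since regrowth won't tell me where it came from. If they don't, and our control was handled beside the original sample, I'll suspect contamination and audit that batch. With no regrowth and no shared handling, the origin stays open.

Meanwhile, I won't connect herds on similarity alone. Unless separate evidence points to contamination, the veterinarian will get the doe as a provisional case with the source unresolved.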